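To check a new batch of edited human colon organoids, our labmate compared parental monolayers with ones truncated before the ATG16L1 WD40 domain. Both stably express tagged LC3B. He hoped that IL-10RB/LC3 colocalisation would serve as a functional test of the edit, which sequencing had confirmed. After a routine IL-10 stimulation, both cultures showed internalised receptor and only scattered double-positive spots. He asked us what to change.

Most people would first raise the cytokine dose or image more fields. Neither addresses the likely limitation, which is that each receptor vesicle spends very little time associated with LC3. Even parental cells can look blank under those conditions.

The change that matters is giving bafilomycin A1 before the cytokine, which probably holds the receptor in these compartments for longer. He might expect it to mimic his truncation, since both disable V-ATPase-driven LC3 lipidation. For this receptor, however, expect treatment to raise overlap, with less appearing when WD40 is missing.

He should try 100 nM for 90 minutes on both cultures, then supply about 50 ng/ml IL-10 plus drug for half an hour. He should score double-positive vesicles as a share of all receptor vesicles per cell and keep the totals as a separate result. A well without cytokine and an offset-channel measurement will help expose incidental overlap with accumulated autophagosomes.

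Conditions for organoids are not established, so he should vary the pretreatment time before relying on the test. A difference would support WD40-dependent delivery without proving lipidation on the receptor's own membrane.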